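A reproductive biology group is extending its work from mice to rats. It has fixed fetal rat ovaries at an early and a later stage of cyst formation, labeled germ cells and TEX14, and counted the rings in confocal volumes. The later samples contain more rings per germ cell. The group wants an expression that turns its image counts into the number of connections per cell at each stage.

Reading the extra rings as extra connections could mistake bridge maturation for bridge formation. The reason follows from how a ring becomes countable.

Suppose a volume holds N germ cells and B bridges. A bridge forms first and gathers TEX14 later, so only a fraction f is labeled at fixation. The observed count is T = fB, which gives

T/N = f × (B/N).

The late-to-early ratio of TEX14 counts per cell is therefore the true abundance ratio multiplied by f(late)/f(early). In mouse ovaries, f goes from roughly 0.5 at E12.5 to roughly 0.9 at E14.5, so constant abundance would look like a near doubling. Those values are tentative and cannot be assumed for rats.

Separating the factors requires measuring B independently. Add RacGAP, which marks mouse bridges before TEX14 does, and verify that it labels nearly all TEX14-positive rat bridges. Without consulting TEX14, count RacGAP rings joining germ cells, using membranes and three-dimensional views to exclude remnants. Then count the subset with any TEX14. Requiring both markers would simply return T.

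Because a bridge has two ends, connections per cell equal 2B/N. Report f = T/B alongside it as maturity at each stage.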